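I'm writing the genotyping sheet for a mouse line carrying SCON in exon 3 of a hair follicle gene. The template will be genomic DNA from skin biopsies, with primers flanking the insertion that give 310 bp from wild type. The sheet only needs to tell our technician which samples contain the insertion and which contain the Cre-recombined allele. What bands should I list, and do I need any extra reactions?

Sizing a flanking PCR product is the standard test, and its blind spot is splicing. An artificial intron's donor can join the next exon, removing the remainder of the host exon from the message. Labs differ in whether they see this, so claims about expression need an RNA check.

Your template, however, is genomic DNA, and you are only calling genotypes. Splicing cannot move those bands. SCON adds 189 bp, or 55 bp once recombined. Keep the single reaction, and list 310 bp for wild type, 499 bp for inserted and 365 bp for recombined.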